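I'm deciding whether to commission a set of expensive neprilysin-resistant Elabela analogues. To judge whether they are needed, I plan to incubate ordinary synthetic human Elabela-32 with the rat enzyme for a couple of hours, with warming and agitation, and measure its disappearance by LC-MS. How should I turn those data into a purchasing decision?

Most people would fit a half-life to the unmodified peak, which could have you paying to protect an already resistant peptide. Nearly half of Elabela-32 can oxidize in this incubation without detectable cleavage, and the mass change looks like loss.

Locate the oxidized full-length ions in full scans, at 16 Da extra per oxygen. In each aliquot, add their area to the unmodified area, normalize to an internal standard, and compare with time zero. Provided both forms respond similarly per mole, this measures uncut peptide. Order the analogues only if that total declines and fragments accumulate.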